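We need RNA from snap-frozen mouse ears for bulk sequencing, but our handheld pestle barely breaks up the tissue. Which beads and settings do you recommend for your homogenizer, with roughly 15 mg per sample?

I'd use two or three 3 mm stainless steel beads, or about six 2.8 mm ceramic beads, in reinforced 2 mL tubes. Fine glass beads won't break up ear skin and cartilage. I don't know which homogenizer you have, so treat these settings as starting points and check that your tubes tolerate steel.

Keep each ear on dry ice, then snip it into 1 to 2 mm pieces directly in 1 mL of cold TRIzol or QIAzol. Mincing makes a big difference, since intact ears flatten against the tube wall.

Run three 30 second cycles at 6 m/s on a FastPrep or Bead Ruptor, or about 6,000 rpm on a Precellys, cooling on ice between cycles. On a TissueLyser II, use one 5 mm steel bead for two 3 minute runs at 30 Hz.

Spin out debris at 12,000 g for 5 minutes, extract the supernatant with chloroform, and clean up the aqueous phase on a column with DNase treatment. A little pale residue after beating is normal. Elute in 30 microliters.

Try two spare ears first, aiming for a RIN of at least 7. If chunks persist or the RNA is degraded, pulverize the tissue under liquid nitrogen before adding reagent, which gets it to the skin RNases faster.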